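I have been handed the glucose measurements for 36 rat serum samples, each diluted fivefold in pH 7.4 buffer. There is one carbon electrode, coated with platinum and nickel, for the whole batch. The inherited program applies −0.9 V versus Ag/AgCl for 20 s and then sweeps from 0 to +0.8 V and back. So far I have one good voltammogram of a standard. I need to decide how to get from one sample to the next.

These currents come from oxidized nickel, while platinum mainly supplies hydroxide. Nickel probably retains gluconate, so my later samples would read low. After every sweep I'll hold −0.2 V for 60 s in the same unstirred solution, then change samples. I won't clean oxidatively, since even 0 to +0.2 V worsens reuse. Nor can I rely on the −0.9 V pulse, which doesn't stop the decline, so the gentle hold goes before it. These settings have limited support, so I'll repeat my top standard with and without the hold on separate electrodes, if I can borrow one, and compare raw currents.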